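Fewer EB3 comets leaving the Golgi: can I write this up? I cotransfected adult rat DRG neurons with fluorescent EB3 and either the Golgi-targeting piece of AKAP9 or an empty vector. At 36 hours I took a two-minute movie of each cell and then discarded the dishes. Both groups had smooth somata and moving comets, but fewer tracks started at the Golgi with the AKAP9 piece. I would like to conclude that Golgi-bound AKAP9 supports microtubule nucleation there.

Yes, that is a reasonable reading. Had you followed these cells for days to score axon initiation, the fragment's cost to survival would have confounded the result, and I would have recommended CRISPR knockout with a fluorescent marker. But you took two-minute movies at 36 hours, which is a suitable use, and you have no need to switch. Count Golgi-derived comets per minute with the labels hidden, average them by rat, and compare with empty vector. Displacement also addresses the Golgi pool more directly than removing AKAP9 everywhere would.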